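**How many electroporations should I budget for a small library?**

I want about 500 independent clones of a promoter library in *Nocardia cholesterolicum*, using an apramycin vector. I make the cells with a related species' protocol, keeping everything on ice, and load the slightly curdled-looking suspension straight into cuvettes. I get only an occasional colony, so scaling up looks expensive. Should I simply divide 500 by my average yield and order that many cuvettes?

Revisit the preparation before you budget. That curdled appearance suggests clumping, which ice-cold washes can provoke in this species. Clumped cells probably receive less DNA and an uneven pulse. The change most likely to help is **washing at room temperature and icing only the final suspension**.

1. Add 1 mL of overnight culture to 100 mL of brain heart infusion with 1% glycine and 0.25% Tween 80. Grow at 30 °C and 200 rpm to an OD600 near 1.2.
2. Without icing, spin at 2,400 × g for 10 minutes at 15 °C.
3. Wash three times with deionized water and once with 10% glycerol, all at room temperature, using the same speed and time. Try 50 mL per wash, though that volume is not established. Watch for lumps that will not disperse.
4. Take up the pellet in 0.75 mL of 10% glycerol, ice it and use it at once. Freezing is untested.
5. Pulse 40 µL with 5–6 µg of plasmid in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω.
6. Add 400 µL of brain heart infusion and recover for two hours at 30 °C. Plate on 50 µg/mL apramycin and allow three to five days.
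7. Check that cells without DNA give nothing, and confirm clones by PCR. Retest negatives, because colony PCR can miss real transformants.

These settings are workable rather than optimized, and the temperature advice rests on one strain without a controlled comparison. Check it by splitting cultures between cold and room-temperature washes, matching density and final chilling, and comparing microscopy and yields on separate days.

Then calculate efficiency as colonies ÷ (µg DNA × fraction plated). If you plate everything, you need 500 ÷ (efficiency × µg per pulse) cuvettes, plus a margin for batch variation. Yields will probably remain modest, so allow for several fresh preparations.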